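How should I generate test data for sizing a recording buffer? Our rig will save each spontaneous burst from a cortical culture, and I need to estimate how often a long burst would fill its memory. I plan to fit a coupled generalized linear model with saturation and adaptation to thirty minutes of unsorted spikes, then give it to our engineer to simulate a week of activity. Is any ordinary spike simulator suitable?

Your estimate depends on burst length, which depends on the sampler. Ordinary simulators draw Poisson counts, but in this kind of model negative-binomial noise makes bursts stop earlier. Run a negative-binomial fit through Poisson software and frequent, protracted bursts will distort your memory estimate. Refitting with Poisson leaves hardly any bursts to save. Negative-binomial counts match recordings better, though mean duration and spacing come out somewhat low. Use them for the fit and the simulated week, and send your engineer the sampler and its shape r with the coefficients.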